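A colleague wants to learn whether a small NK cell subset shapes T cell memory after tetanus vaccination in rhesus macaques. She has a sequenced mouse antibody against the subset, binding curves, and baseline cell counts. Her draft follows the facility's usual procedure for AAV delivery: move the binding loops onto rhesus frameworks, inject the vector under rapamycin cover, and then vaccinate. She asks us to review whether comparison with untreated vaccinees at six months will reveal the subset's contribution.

Pilot the unchanged mouse variable domains on rhesus constant regions, without rapamycin, before starting the vaccine comparison. Rapamycin itself alters T cell memory, so the draft could not attribute a difference to the missing subset. Grafting could also weaken binding.

Both precautions anticipate the anti-drug antibodies that often eliminate vectored HIV antibodies. Those antibodies are exceptionally mutated, however, and may be a poor guide. An ordinary chimera can keep cells depleted for longer than she needs.

She should use tagged rhesus IgG1 with the LS half-life substitutions and put three miR-142 target sites in the cassette's 3′ UTR. The dose is 3 × 10^12 genome copies/kg of AAV9, spread over six intramuscular sites in seronegative animals whose target allotypes all bind.

Because supporting evidence is limited, the pilot should run for the full six months in uninfected animals, with tag staining to exclude receptor masking. She should revisit her precautions if rising anti-drug antibodies coincide with collapsing serum levels and returning cells. The main comparison also needs a control vector.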